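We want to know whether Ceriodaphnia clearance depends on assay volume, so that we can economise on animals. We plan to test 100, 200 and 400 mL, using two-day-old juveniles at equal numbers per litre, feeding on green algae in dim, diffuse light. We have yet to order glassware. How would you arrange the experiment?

Changing the amount of space usually changes its proportions too. Swimmers may respond to those proportions, and any rate that depends on their movement then reflects two treatments under one label.

In young Daphnia and Moina, deepening the water at a fixed diameter lowers clearance, probably because they climb and rest more and encounter less food. Widening at a fixed depth generally raises it. I suspect Ceriodaphnia is similar, though that needs checking. If so, filling identical beakers to three levels would suggest that volume suppresses feeding, while holding depth constant could suggest the opposite.

Control the ratio r of water depth to internal diameter. For V in millilitres, the diameter in centimetres is (4V/(πr))^(1/3). At r = 0.5, order vessels about 6.3, 8.0 and 10.1 cm wide. Scaling this way is a reasoned precaution that hasn't been directly tested, and absolute depth still changes, so add a second series at r = 0.9. Start with six grazed vessels and six grazer-free controls per geometry, keep food and mixing equal, and test volume, ratio and their interaction.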